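When comparing Cas13d enzymes for collateral cleavage, you might expect the one that leaves ribosomal RNA intact to be cleaner. Yet against abundant targets, DjCas13d leaves rRNA intact while dysregulating hundreds of genes. hfCas13d disturbs far fewer genes, but a Bioanalyzer trace usually ties the two. hfCas13d can even fragment rRNA and look worse, although this is known from only one guide.

One guess is that hfCas13d inherits a preference for 28S rRNA from its parent, CasRx. Its fragments could instead reflect its higher protein level. Either way, intact rRNA cannot clear an enzyme. Fragments remain a useful warning with CasRx, where they do accompany transcriptome disruption.

Blotting for guide-dependent loss of Cas13d protein also usually fails to separate hfCas13d from DjCas13d, because both fall or neither does. Use an untargeted fluorescent reporter instead. With overexpressed targets, DjCas13d lowers mCherry more than hfCas13d does, matching the RNA-seq ranking.

1. Start with equal plasmid amounts, at which DjCas13d disrupts more despite lower protein levels. To compare knockdown at matched levels, try 3.5-fold less hfCas13d plasmid, add filler DNA and confirm by blotting. Whether the collateral ranking persists at matched levels isn't established.
2. Transfect each enzyme with a targeting guide and, in parallel, a non-targeting guide, including mCherry in both. The reporter can be 2A-linked to the enzyme or expressed separately, although the separate design's agreement with RNA-seq rests on one guide.
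3. At 48 hours, confirm knockdown and rank the enzymes by mCherry loss against their own non-targeting controls. Compare the size of the loss, since hfCas13d also lowers the reporter with some guides.
4. Before calling an enzyme clean, run triplicate RNA-seq against its own non-targeting control, at about 25 million reads per sample. This separates the two enzymes, although it cannot distinguish direct cleavage from downstream responses.

Dysregulation despite intact rRNA holds in transfected 293FT cells with overexpressed targets. It also occurs with abundant endogenous 293FT targets and an overexpressed target in neuro 2A cells, although the rRNA evidence there is unquantified. It isn't established for other orthologs, AAV delivery or animals. Neither enzyme appears disruptive with low or moderately expressed targets, but about 160 transcripts per million can already be too abundant for DjCas13d. Reporter ranking isn't established for endogenous targets, so go straight to RNA-seq for those.

Do not accept or veto either enzyme on its rRNA trace alone. If both give adequate knockdown, advance the one that better spares the reporter, and let RNA-seq make the final call.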